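Above roughly 17 µM, the control compound CLR03 can reduce the viability of fibroblasts kept without serum, though nobody knows why. Its active counterpart, CLR01, is tolerated at higher doses. Because sick control cells give less signal, real inhibition by CLR01 is understated.

In E. coli, arabinose is used to turn on gene silencing. The sugar also turns down the target gene gusA by itself, probably through the cell's system for choosing among foods. An arabinose-treated control therefore leaves little room to see knockdown.

Both controls imitate the treatment and so narrow the gap being measured.

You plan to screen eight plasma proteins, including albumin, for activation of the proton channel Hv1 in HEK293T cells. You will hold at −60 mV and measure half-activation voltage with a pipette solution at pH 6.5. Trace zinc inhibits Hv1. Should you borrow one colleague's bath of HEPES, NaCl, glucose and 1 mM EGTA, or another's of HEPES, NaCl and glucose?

Look for something in the reference condition that could produce the sought response in advance.

| Assay | Assumed neutral | Its own effect | What is obscured |
|---|---|---|---|
| Fibroblasts | CLR03 | Lowers signal | Inhibition |
| Bacteria | Arabinose | Lowers gene activity | Knockdown |
| Hv1 | EGTA | Shifts activation about −40 mV | Activation by protein |

Albumin alone gives about −45 mV but adds nothing over EGTA, probably because gating is saturated. Other activators could be missed too. Arabinose is thus the closer match, since the range itself is lost.

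Choose the second bath, because a chelator is not a neutral control here. Use 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with 500 µM albumin as the positive control. A hit might still work by removing zinc, so retest it on H140A, which binds zinc poorly. Then look for a specific contact with S3–S4 loop mutants, and confirm association by FRET.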